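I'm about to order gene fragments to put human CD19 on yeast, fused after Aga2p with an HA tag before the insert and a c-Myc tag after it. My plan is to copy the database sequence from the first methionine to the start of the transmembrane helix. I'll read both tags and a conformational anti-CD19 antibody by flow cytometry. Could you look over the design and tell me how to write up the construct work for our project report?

Change the order first. Your insert includes the native signal peptide and 13 largely hydrophobic membrane-proximal residues. Keeping them in this fusion strongly lowers both tag signals and nearly abolishes conformational antibody binding.

Order P20 to P278, which lacks both, alongside your original and versions lacking one segment each. Run three independent inductions overnight at 20 °C in SG-CAA. Stain for 30 minutes at 4 °C with 10 nM anti-HA and the other reagents at 67 nM. Check that heating the cells lowers antibody binding, to confirm that it reports folding.

Expect the trimmed wild type to display well but still bind weakly, owing to its own limited stability and folding. Random mutagenesis and sorting for binding relative to display raise that signal roughly tenfold or more.

With your comparison in hand, you can safely write that the segments reduce display and most likely disturb folding too. Writing that they make the fusion aggregate inside the cell would go too far, as membrane association or cleavage could also explain the loss. Order all four, with P20 to P278 as your lead construct.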